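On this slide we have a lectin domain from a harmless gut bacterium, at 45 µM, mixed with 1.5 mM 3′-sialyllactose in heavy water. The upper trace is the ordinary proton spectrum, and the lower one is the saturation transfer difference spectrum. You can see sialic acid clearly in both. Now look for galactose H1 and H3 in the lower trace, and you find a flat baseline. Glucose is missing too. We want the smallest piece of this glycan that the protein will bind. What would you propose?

Most of you said sialic acid, but this spectrum cannot settle it. We are watching carbon-bound protons within about five ångströms of the protein's protons. Hydroxyl hydrogen bonds don't appear directly, and much of the galactose is buried in overlapping peaks. That ring could form nearly a third of the interface with its linkage proton silent.

Would losing it matter? Occupancy is ligand concentration divided by the sum of that concentration and Kd. Suppose Kd is 3 mM, so a third of our sites are filled. Remove contacts worth 1.4 kilocalories per mole, Kd rises tenfold, and only about five percent are filled. Your signal may disappear.

So we prepare matched samples of the parent, 6′-sialyllactose and sialic acid's α-methyl glycoside. Three positives tell us the end sugar suffices. A positive for the parent alone implicates galactose and its linkage. Losing only the isomer suggests a clash, and losing only the glycoside suggests contacts that either linkage allows.

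We don't know how common hidden requirements are, so check your reading with affinities or a structure. And write a blank as "no detectable binding at 1.5 mM."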